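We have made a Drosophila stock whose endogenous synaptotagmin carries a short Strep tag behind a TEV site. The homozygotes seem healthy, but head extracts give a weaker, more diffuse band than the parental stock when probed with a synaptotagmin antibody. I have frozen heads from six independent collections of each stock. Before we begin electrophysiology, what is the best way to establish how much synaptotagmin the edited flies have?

Most people would first repeat the blot and draw larger boxes around the bands. That still assumes both forms are detected equally. Even a short tag can smear a band and make normal abundance look reproducibly low, so compare the stocks after removing it.

Extract the heads without SDS, heating or cysteine-alkylating inhibitors. Incubate half of every extract, parental ones included, with TEV and half with buffer. Try 1 µg enzyme per 50 µg protein for an hour at 30°C, at pH 8 with 1 mM DTT. Extend digestion until synaptotagmin has no tag signal and runs as one band near the parental position.

Denature, blot all four conditions together and probe the retained protein. Parental signal should be unaffected by TEV. For each treatment, divide mean edited by mean parental signal, using whole, loading-normalized bands and confidence intervals across collections.

Trust the cleaved ratio. Recovery to about one indicates an artifact, while a remaining deficit suggests real loss. The precedent is a single protein, so also immunostain for native synaptotagmin.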